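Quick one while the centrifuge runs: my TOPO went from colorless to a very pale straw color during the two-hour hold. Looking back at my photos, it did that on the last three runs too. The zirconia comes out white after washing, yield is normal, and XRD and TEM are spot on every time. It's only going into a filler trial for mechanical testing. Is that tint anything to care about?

No, that tint is nothing to worry about. TOPO commonly turns pale straw during a long, hot hold, most likely because traces of impurities or organic byproducts form colored species, and it takes very little to show. Your white powder says the color is leaving with the washes, and four runs with the same tint and good product say it is simply what your reaction looks like.

Carry on with your usual workup and send it to the filler trial. Just keep the washing and drying the same between batches, since leftover TOPO of any color can affect how the filler disperses and bonds to the matrix. I would only look again if a run went distinctly brown or the powder stayed yellow after washing, in which case check for an air leak or a temperature overshoot.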